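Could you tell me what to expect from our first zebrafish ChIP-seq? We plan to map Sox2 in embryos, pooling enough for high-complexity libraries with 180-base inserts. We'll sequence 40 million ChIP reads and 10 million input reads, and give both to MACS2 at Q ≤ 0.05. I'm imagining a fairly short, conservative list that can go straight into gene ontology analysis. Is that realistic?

With embryos, most people would fear too little material, but pooling for complex libraries deals with that. What catches my eye is that the noise in one dataset will be estimated from another. A borrowed estimate can be wrong in either direction. Where it's too high you lose real signal, and where it's too low, random bumps become significant.

MACS2 tests each pileup against the larger of a genome-wide rate and local rates. With no control, the local rate comes from the ChIP itself, whereas in your run it will come from the much shallower input. In liver, an input can lengthen the list severalfold with peaks that barely clear their surroundings, probably through such underestimates. The evidence is limited, and I can only suspect it in fish. If it applies, you'll get a long list, and the weak calls will fill your ontology analysis with irrelevant genes.

So a matched input doesn't guarantee a conservative result. Run MACS2 twice with `--nomodel --extsize 180 -q 0.05`, once with the input and once without, and mask the same problem regions in both. Be wary if the input multiplies the count. Inspect the added peaks as their own group, since strong shared peaks can carry a whole list through quality checks. Real sites should stand above the neighbouring ChIP coverage, and be richer in Sox motifs than matched random regions. If yours do, or the input mainly removes artifacts, keep it. If the additions are flat and motif-poor, use the no-control list after dropping sites with obvious matching input pileups.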